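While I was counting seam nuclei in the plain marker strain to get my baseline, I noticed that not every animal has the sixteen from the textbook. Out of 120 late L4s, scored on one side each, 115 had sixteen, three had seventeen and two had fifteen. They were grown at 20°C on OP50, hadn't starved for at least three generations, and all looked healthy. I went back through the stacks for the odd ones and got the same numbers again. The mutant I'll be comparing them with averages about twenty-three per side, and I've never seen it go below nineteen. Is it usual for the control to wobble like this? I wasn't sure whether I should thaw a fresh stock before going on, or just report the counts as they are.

Yes, that is normal, and I'd report the counts as they are. Wild-type seam cell number is tightly controlled but not invariant, and a few percent of sides with fifteen or seventeen is what people usually see with a seam marker at 20°C. An occasional cell divides symmetrically when it shouldn't, or a daughter differentiates instead of staying in the seam. You have 96% at sixteen, with the rest just one away in either direction, and you have confirmed them in the stacks. There is no reason to thaw a fresh stock.

Your control mean is 16.0, and its range of fifteen to seventeen doesn't even overlap the mutant's, so this variation won't blur the comparison. Keep all five odd animals in the data, since they are part of the true baseline.

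For the methods or legend, you could write, "Control animals had 16.0 ± 0.2 seam nuclei per side (mean ± SD, range 15 to 17, n = 120 late L4s, one side per animal)." A dot plot or frequency histogram will show the result better than a bar of means. If you need a test, Mann-Whitney is fine for these counts.

Go ahead with the mutant, using the same marker, stage and temperature, and grow some controls alongside it each time. Thirty to fifty animals per genotype, spread over two or three days, is plenty for a difference this large. Keep scoring one side per animal, and take care to leave out nuclei from the far side, which are easier to include by mistake when the mutant's row is crowded.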